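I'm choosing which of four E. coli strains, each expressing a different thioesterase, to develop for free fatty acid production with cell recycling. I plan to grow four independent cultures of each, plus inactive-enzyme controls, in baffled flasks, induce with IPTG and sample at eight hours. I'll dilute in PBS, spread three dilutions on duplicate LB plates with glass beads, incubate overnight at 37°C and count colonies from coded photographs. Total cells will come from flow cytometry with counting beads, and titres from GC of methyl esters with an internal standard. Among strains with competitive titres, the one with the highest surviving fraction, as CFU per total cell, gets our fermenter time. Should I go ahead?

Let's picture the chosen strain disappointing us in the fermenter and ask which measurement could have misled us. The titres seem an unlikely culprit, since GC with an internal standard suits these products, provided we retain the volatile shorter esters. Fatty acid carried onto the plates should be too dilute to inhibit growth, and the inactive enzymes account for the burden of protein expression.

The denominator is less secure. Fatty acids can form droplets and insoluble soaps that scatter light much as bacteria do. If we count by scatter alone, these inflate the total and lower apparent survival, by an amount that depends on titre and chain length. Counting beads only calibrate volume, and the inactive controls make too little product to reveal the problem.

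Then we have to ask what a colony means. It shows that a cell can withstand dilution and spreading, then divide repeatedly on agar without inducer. In our plan it must also do so quickly enough to be photographed the next morning. Is that equally likely for all four strains? Fatty acids damage membranes, and a damaged cell may spend a long time on repair before its first division. Different thioesterases give different chain lengths and amounts, so we have no grounds for assuming a common delay.

Suppose one strain has twice as many survivors as another, but only a quarter of them are visible by morning, while the other's have all appeared. We would score the better survivor as half as good. Duplicate plates and independent cultures would repeat the error faithfully, and the healthy controls would not reveal it. We cannot say that the ranking will flip, but one early count cannot distinguish slow recovery from death, and keeping plates costs little.

We should run the comparison with two changes. The main one is to mark the overnight colonies, hold the plates at room temperature without letting them dry, and recount daily for five days or more, choosing only when every strain has gone two days without new colonies. We also gate total cells on a membrane-permeant DNA stain, which deals with the product particles.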